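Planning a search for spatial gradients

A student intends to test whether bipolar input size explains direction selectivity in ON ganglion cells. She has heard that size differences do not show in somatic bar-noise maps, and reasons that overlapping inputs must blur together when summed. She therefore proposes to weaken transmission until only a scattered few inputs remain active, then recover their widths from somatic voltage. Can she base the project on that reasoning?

The effect she describes does occur in feedforward models of ON ganglion cells. A center size gradient can give a subthreshold selectivity index of roughly 20%, close to that from kinetics, without marking the somatic map distinctively.

Her explanation is less secure. Overlap may conceal the differences, but averaged somatic voltage may also just be too insensitive to them. In that case, thinning the inputs could leave her with another featureless map, from which she could conclude nothing about size.

Recording the inputs directly avoids both difficulties. She should image glutamate release in regions small enough to separate terminals, beginning with the two ends of the preferred axis in a few cells. Repeated noise and flashes will show whether differences in width, surround and kinetics exceed measurement variability. She can then read width at each terminal's response peak and timing at its center, and regress both on position, accounting for cell and animal. Additional bar orientations will separate size from elongation.

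She should build the project on terminal imaging, which works under either explanation.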